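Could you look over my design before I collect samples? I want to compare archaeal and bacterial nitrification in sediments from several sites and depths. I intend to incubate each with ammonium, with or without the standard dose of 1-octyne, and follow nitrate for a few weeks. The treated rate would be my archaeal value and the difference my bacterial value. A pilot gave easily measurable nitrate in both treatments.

Build in a test of inhibition for every sediment. Even replenished octyne can leave bacteria substantially active, inflating your archaeal value by different amounts at different depths. How widely this happens is unknown.

1. Include uninhibited, octyne, acetylene and no-ammonium treatments, preferably with several octyne doses.

2. Count archaeal and bacterial amoA before and after each treatment. This is the essential addition, because bacterial growth with nitrate accumulation under octyne signals escape.

3. Where inhibition is validated, use your subtraction.

4. Elsewhere, model each group's rate as f × maximum cellular rate × cell density × C/(K + C), with C ammonium and K half-saturation. Let populations grow by yield times rate, minus decay. The activity fraction f is one in controls and zero with acetylene. Under octyne, estimate it for bacteria.

5. Fit each sediment's treatments jointly, using Bayesian literature priors and logged nitrate and gene counts. Check the fit, then integrate the uninhibited rates to get shares.

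Label any unvalidated result as octyne-resistant nitrification, and explain that bacteria may contribute to it.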